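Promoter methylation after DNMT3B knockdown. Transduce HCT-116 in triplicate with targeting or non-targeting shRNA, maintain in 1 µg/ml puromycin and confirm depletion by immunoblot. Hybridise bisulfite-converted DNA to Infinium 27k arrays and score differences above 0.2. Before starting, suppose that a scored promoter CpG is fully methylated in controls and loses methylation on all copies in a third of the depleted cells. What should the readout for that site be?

The beta value averages over all DNA copies in the sample, so it tracks the fraction still methylated. With two-thirds of the cells retaining methylation, the site should fall from about 1.0 to about 0.67. Real probes compress the scale somewhat, so expect roughly 0.9 in controls and 0.6 after depletion. The 27k array covers only a small share of genomic CpGs, but that has no bearing here, because this site is already on it and its reading does not depend on unsampled sites. The expected difference of about 0.3 is well above ordinary replicate noise and clears the 0.2 threshold. Score the site as hypomethylated in the knockdown.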